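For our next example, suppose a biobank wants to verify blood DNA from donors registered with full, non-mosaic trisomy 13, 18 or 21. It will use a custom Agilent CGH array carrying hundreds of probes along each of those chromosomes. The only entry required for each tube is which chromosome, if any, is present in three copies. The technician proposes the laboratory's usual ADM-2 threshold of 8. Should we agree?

Yes, we should. Recall when that setting causes trouble. An interval's score is approximately its absolute mean log2 ratio, multiplied by the square root of the number of probes, divided by the noise. A real variant covering two to five probes gets little help from that square root, and can pass at 6 yet fail at 8. When such variants matter, we use 6.

Now look at what the biobank is asking for. Every target is a whole chromosome, gained in every cell. Three copies against two gives an ideal log2 ratio of about 0.58, sustained over hundreds of probes. At equal amplitude and noise, four hundred probes score ten times as high as four. Threshold 8 finds these gains, and lowering it would add calls that have no bearing on the question.

So here is the procedure. First, check the hybridization. A reasonable working target is a derivative log ratio spread no higher than 0.2, with a repeat on fresh or repurified DNA at 0.3 or above. Other limits might serve equally well.

Second, run ADM-2 at 8, as proposed.

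Third, screen out long, shallow artifacts, because length boosts their scores too. For a gain, keep intervals of at least two probes with a mean log2 ratio above 0.3 and at least a third of the probes above +0.5.

Fourth, look over each profile with a second trained reader, including anything the screen rejected. You want to see the elevation extending along the chromosome.

Finally, compare the result with the donor's independently established diagnosis, and confirm any new or conflicting finding by another method before reporting it.

The technician has chosen a threshold that suits the job. Go ahead at 8.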